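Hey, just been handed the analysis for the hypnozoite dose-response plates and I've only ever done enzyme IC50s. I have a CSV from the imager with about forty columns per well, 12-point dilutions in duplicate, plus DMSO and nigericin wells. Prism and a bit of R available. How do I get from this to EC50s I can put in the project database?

It's the same four-parameter fit you use for enzymes, with noisier data and a toxicity check first. You need only the hypnozoite count, schizont count and hepatocyte nuclei count per well, joined to your plate map. Ask whoever ran the imager which columns those are and which size gate they used, and look at a few images yourself.

For each plate, calculate percent inhibition of hypnozoites as 100 × (DMSO mean − well) / (DMSO mean − nigericin mean). Keep values below 0 or above 100. Check the controls first: Z' above about 0.3 is workable here, while fewer than roughly 20 hypnozoites per DMSO well makes for shaky curves.

Plot host nuclei as a percentage of DMSO alongside each curve, and find the CC20, where 20% are lost. Inhibition can fall again at toxic doses, apparently because damaged hepatocytes fail to clear dying parasites. Exclude points showing both toxicity and rebound from the fit, since they distort the EC50 and maximum, but keep them on the plot. If it rebounds with healthy cells, check precipitation, dispensing and segmentation. Toxicity can also lower counts nonspecifically, so flag compounds that inhibit only where nuclei are lost.

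In Prism, enter log concentration as X with the duplicates side by side, and choose "log(inhibitor) vs. response, variable slope". Fix the bottom at 0, and fix the top at 100 only if the curve has no clear plateau of its own. For many plates, R's drc package does the same job.

Enter the EC50 with its 95% confidence interval, slope, maximum inhibition, CC20 and CC50 (or bounds), excluded points, isolate and hepatocyte lot. If inhibition never reaches 50%, report "greater than" the top nontoxic concentration. Duplicates count as one experiment, so average independent runs using the geometric mean.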